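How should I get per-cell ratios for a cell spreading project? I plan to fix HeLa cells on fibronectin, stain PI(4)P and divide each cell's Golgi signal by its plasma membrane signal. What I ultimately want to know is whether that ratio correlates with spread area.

Both pools must show in one cell, but antibodies miss the Golgi in saponin and the plasma membrane in digitonin. Purified, dye-labelled SNAP-P4C shows both, plus endosomes, with this complete recipe.

Fix for 20 minutes at room temperature in 4% paraformaldehyde/0.2% glutaraldehyde in PBS, prewarmed to 37°C. Rinse and quench (50 mM ammonium chloride, 20 minutes). On ice, wash in buffer (10 mM PIPES, 10 mM NaCl, 1 mM MgCl₂, pH 7.2), then add buffer containing 500 nM probe, 0.5% saponin and 5% BSA for 45–60 minutes. Wash cold, post-fix (2% paraformaldehyde, 10 minutes each on ice and at room temperature), quench and mount. Correlate area with the ratio, treating it as a ratio of signals rather than lipid amounts.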